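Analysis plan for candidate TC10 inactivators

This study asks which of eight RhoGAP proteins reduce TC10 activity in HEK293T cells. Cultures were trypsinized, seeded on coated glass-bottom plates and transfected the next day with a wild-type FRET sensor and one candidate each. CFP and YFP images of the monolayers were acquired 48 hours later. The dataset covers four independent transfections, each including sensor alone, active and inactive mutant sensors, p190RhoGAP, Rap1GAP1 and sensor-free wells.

A rushed analysis that counted every cell as a replicate would overstate precision, so the independent transfection will be our unit of analysis.

Cell preparation calls for no change. GAP effects can be masked when cells are trypsinized for reading, because that alone lowers the TC10 sensor from near its maximum to baseline. Here trypsin was used only for seeding, three days earlier, and the cells were imaged attached. We will therefore analyze the existing images in the standard way.

We will subtract background using sensor-free wells, calculate the YFP/CFP ratio for each cell, and average by condition within each transfection. Ratios will be reported on the scale (R − R_inactive)/(R_active − R_inactive), using mutants from the same plate. Routine acceptance requires a high sensor-only value, a decrease with p190RhoGAP and no comparable decrease with Rap1GAP1.

Each candidate will be compared with sensor alone, paired by transfection, with confidence intervals adjusted for eight comparisons. Consistent decreases will be reported as reduced cellular TC10 activity, without claiming direct action.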